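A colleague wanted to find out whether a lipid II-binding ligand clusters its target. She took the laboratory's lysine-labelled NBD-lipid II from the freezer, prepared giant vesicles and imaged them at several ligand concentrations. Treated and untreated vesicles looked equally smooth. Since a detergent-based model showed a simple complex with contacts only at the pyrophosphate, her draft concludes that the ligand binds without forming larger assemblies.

The images show only that this particular probe did not cluster. If the ligand uses the pentapeptide in a real bilayer, NBD on the lysine could produce a complete false negative. Her model offers little reassurance, because contacts made in membranes can be missing in detergent. Showing that the lysine moves freely would not rescue the argument, and neither would showing that the probe binds, since assembly might still be blocked.

She should repeat the imaging with the dye on the far tip of the undecaprenyl chain, leaving the stem, sugars and pyrophosphate intact. Coupling omega-azido lipid II to NBD-alkyne provides this probe, and about 0.4 mol% is enough.

She should also examine supported bilayers containing 1 mol% native lipid II by atomic force microscopy, including a control without the lipid. How often lysine labels mislead is unknown, and a tail label could interfere with tail contacts, so the dye-free result deserves the most weight. Until she has it, the draft should describe clustering as unresolved.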